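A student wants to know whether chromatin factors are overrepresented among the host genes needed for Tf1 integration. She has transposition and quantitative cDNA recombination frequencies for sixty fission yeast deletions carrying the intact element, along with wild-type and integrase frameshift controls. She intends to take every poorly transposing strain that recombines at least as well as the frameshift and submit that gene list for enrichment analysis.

The enrichment depends on who enters the list, so derive the entry rule first.

As a rough model, write recombination relative to wild type as R = E × F × P. Here E is the relative efficiency of earlier steps and recombination itself, F is the signal without integrase, and P is the boost from integrase protein when integration is blocked.

A frameshift in a normal host gives F, a little under half. A stable, catalytically dead integrase gives B = F × P, about two-thirds. The deletions encode intact integrase, so E = R/B. A deletion with R = F therefore has E near two-thirds, and the proposed rule would admit it despite a one-third deficit.

She should measure B alongside the deletions, averaging several active-site mutants verified as stable and integration-dead. She should then keep strains above a cutoff slightly below B, remove those with Gag or integrase down at least twofold, and test enrichment against all genes screened.

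Proportionality to nuclear cDNA is unproven, so she should check whether the enrichment survives nearby cutoffs.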